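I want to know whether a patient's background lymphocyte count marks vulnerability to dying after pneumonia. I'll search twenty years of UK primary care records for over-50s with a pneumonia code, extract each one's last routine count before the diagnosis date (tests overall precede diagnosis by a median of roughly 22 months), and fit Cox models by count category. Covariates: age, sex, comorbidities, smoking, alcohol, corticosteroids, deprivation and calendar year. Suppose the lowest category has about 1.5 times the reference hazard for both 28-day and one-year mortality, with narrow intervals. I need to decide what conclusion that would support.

My first thought is whether these counts really represent background. Acute infection lowers lymphocytes, so blood taken just before the pneumonia was coded could measure the severity of that episode. The 22-month median is reassuring, although it describes tests overall, and each patient's last test may be more recent. As a rough illustration, if a tenth of the lowest category were sampled while acutely ill, they would need about six times the reference hazard to produce 1.5 by themselves. That effect should also fade after the first weeks. With routine counts and a similar ratio at one year, I doubt it explains the result. The one-year figure includes the early deaths, though, so I would confirm this by excluding counts from the final month and examining days 29 to 365 separately.

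Next I wonder whether a low count simply identifies people more likely to die of anything. Frailty, poor nutrition and undiagnosed cancer can lower lymphocytes, and the covariates capture them imperfectly. They could plausibly account for much of a hazard ratio of 1.5, and the similarity across both periods fits a lasting general vulnerability. Because everyone in the cohort has pneumonia, I cannot tell whether the same excess would appear without it. That limits the explanation, but the question is whether the count marks risk, and a marker of frailty would still do so.

I would conclude that, among over-50s with coded pneumonia and a previous blood count, a low background lymphocyte count marks about a 50% higher hazard of death over both 28 days and one year, after adjustment for the listed factors. That supports it as a modest prognostic marker. It does not establish that lymphopenia causes the deaths, and claiming a vulnerability specific to pneumonia would require a comparison group without pneumonia.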